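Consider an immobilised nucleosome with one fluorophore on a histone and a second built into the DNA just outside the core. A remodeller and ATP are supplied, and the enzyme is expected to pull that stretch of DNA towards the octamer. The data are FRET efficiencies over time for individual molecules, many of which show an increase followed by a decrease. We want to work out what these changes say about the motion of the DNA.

Compare labelled with unlabelled nucleosomes on a sliding gel, and record traces without hydrolysis, before assigning either change to the motor. Both requirements follow from the signal.

Efficiency is E = 1/[1 + (r/R₀)⁶], where r is dye separation and R₀ is the Förster radius. Nothing in this expression identifies what changed r. A rise could reflect translocation or binding. A fall could reflect reversal, passage beyond the histone dye, relaxation of a bound state, or slippage when the DNA dye meets the tightly wrapped core.

1. Obstruction predicts poorer sliding of the entry-labelled substrate. Therefore run that exact construct on native gels beside unlabelled and exit-labelled versions, holding linkers and conditions constant. Compare product positions and f = product intensity / total nucleosome intensity. This matters most, because FRET cannot observe an unlabelled molecule.

2. Binding predicts changes without hydrolysis, potentially half the rise with undiminished resetting. Therefore record nucleosomes alone, then with enzyme plus no nucleotide, a non-hydrolysable analogue, or ATP. Within one octamer labelling class, with blinking and bleaching excluded, assign to hydrolysis only the excess peak height and reset frequency.

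3. Forward travel has no reason to restore the initial distance suddenly. Abrupt, repeated returns to the starting efficiency therefore favour slipping.

4. If the label impairs sliding, it follows that you can report inward movement and possibly dye-induced abortive attempts, but cannot infer bidirectionality or processivity. Without controls, both the dye and binding caveats must be stated.

5. An exit-side dye moves away from the core, so use it for productive steps. Leave the entry linker long, or changes may stay binding-sized.

6. Obstruction predicts that changing the dye or attachment can alter sliding and resets together, so test that. Moving the dye outward cannot discriminate alone, since continued translocation also predicts a similar peak reached later.

The obstruction premise rests on one enzyme and one position, its steric basis is unproven, and results elsewhere are mixed. Test it on your material. Normal sliding with ATP-requiring resets leaves reversal and passage plausible.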